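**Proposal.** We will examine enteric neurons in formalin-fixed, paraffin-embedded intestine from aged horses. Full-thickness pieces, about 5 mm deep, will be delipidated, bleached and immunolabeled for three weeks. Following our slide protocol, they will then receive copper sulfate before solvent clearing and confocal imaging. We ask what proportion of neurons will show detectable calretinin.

**Review.** The plan borrows the timing of a quenching step from thin specimens and applies it to thick, cleared ones. A quencher added last has access to the label as well as the background, and its selectivity in one preparation doesn't guarantee selectivity in another.

In human blocks prepared this way, late copper can diminish specific staining, probably because it affects dye already bound. Whether equine gut responds likewise is unknown. If it does, weakly expressing neurons will be scored as negative, and the estimated proportion will be too low.

I recommend placing copper after the bleach and its washes, ahead of any antibody. Three hours in darkness in 10 mM copper sulfate and 50 mM ammonium acetate, pH 5, suffices for human tissue, where suppression outlasts weeks of processing. Follow it with two one-hour PBS washes and a third overnight.

Since findings across laboratories are inconsistent, add a pilot comparing early, late and no copper on adjacent pieces, with no-primary controls. Measure background and background-subtracted signal separately, at two depths and constant settings. Proceed with early treatment if pigment dims and calretinin staining holds.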